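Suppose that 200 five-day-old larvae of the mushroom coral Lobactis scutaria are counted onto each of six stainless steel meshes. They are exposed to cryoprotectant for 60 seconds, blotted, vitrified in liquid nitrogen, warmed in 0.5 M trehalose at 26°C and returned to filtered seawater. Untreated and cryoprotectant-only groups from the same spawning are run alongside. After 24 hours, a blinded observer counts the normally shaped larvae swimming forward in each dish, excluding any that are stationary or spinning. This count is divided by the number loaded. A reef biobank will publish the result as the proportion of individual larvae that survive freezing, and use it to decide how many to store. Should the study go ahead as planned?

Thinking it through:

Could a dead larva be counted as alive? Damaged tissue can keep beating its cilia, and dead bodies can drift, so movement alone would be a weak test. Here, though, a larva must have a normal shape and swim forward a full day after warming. Dead tissue is unlikely to pass that test.

Could one larva pass it twice? The calculation assumes one swimmer per individual loaded, yet these bodies are turned to glass on steel and abruptly warmed, which could fracture them. A ciliated piece then has a day to heal. If 50 larvae each left two swimmers and the rest died, the result would read 50 percent with none surviving whole.

Reasoning only makes this a possibility, because the pieces might just as well die or spin. It takes experimental evidence to know that apparent fragments often resemble ordinary larvae and swim forward, merely at a smaller size. That knowledge covers few species, and I cannot say how common it will be on these meshes.

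The study should not proceed with counting alone, and I am reasonably sure of that. Measure swimmer volumes in the frozen, untreated and cryoprotectant-only dishes, the last accounting for chemical shrinkage. Should freezing shift sizes downward, the biobank must treat the percentage as a ceiling when deciding how many to store.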